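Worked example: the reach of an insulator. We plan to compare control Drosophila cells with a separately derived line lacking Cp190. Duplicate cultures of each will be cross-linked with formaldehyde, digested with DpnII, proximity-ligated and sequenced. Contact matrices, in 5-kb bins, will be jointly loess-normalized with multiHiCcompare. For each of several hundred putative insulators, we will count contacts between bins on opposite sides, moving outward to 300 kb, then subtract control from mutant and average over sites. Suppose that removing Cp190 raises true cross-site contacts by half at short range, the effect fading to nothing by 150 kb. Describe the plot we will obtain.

The curve will be positive and highest near the insulator, fall to about zero by 150 kb, and stay near baseline out to 300 kb. It will drop faster than the fold change does, because absolute contact counts also decline with distance.

Could loess normalization erase the gain? It removes the overall difference between samples at each separation, so it would if most bin pairs crossed an affected site. However, several hundred sites in roughly 120 Mb lie about 300 kb apart, so only a minority of short-range pairs cross one. The correction will be roughly 5%, against a gain of up to 50%, trimming the curve while preserving its approximate reach.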